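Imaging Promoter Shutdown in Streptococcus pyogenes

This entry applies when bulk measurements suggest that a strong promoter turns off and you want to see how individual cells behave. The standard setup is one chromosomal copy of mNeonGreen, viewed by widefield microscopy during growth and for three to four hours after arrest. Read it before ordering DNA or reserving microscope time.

The usual approach is to shorten the reporter's life with an ssrA tag ending in ASV, but this makes single-copy S. pyogenes almost invisible.

1. Append the species' full ssrA tag with an LDD ending instead. Though commonly considered non-degradable, it roughly halves the signal in three hours without synthesis and preserves visibility.
2. Integrate untagged and promoterless controls at the same site, since position affects expression.
3. Check growing cells in RPMI-based defined medium, starting at 100× and 300 ms. They must clearly exceed the promoterless control, because decay rates predict brightness poorly.
4. Add 100 µg/mL spectinomycin or water to susceptible exponential cultures. Calculate k = −ln(F(t)/F(0))/t from background-subtracted readings, and half-life as ln(2)/k. Do this for each strain, since the supporting evidence covers only one.
5. Image during growth, at arrest and then hourly. Expect dimming rather than darkness, because decay takes hours.
6. Block translation again at arrest and compare treated with untreated single-cell distributions, because bright cells may merely retain old protein.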